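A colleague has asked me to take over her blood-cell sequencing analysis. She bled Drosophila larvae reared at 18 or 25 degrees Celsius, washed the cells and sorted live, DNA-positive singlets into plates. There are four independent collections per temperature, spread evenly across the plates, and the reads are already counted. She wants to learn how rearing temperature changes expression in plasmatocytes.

I will use ordinary quality control and compare temperatures across the replicate collections, without a haemoglobin covariate.

Sorting blood cells into plates did make me pause. With mouse blood, red cells and reticulocytes can outlast lysis and washing, then land in the same well as a leukocyte. Having no nucleus, they escape notice at the DNA gate, and their globin RNA can take up a substantial part of the library. For that material I would score every well and adjust for the result.

These samples came from fly larvae, however. Their haemolymph contains no erythrocytes or reticulocytes, so that source of extra RNA does not exist, and there is no red-cell tier to estimate.

My plan is to remove wells with poor depth, few genes or excessive mitochondrial reads, then normalise and identify plasmatocytes by their markers. I will check for plate effects as I normally do. After summing plasmatocyte counts within each collection, I can test temperature with four replicates on each side.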